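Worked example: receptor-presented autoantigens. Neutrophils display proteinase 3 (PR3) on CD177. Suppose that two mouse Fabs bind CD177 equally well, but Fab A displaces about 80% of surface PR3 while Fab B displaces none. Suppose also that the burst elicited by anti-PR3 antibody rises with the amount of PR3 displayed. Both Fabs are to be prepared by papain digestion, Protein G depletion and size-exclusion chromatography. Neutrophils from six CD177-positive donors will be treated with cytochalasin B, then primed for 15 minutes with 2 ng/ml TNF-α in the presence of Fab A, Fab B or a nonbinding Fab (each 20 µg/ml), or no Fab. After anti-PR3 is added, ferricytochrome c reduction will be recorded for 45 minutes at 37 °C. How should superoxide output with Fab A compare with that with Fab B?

From the neutrophil's side, the experiment begins when cytochalasin B loosens its cortical actin and makes granule release easier. During the next 15 minutes, TNF-α brings more CD177 and PR3 to the surface and readies the oxidase, while the Fabs bind. The cell should reach the addition of anti-PR3 primed but still largely quiet.

One concern is that binding CD177 could itself start a burst. Activation through this receptor generally depends on clustering, however, and a monovalent Fab can neither bridge receptors nor engage Fc receptors. Protein G depletion and size exclusion remove the intact IgG and aggregates that could. To erase the comparison, Fab A would have to stimulate selectively and strongly enough to replace the response lost with most of the surface PR3. That is unlikely for two Fabs prepared alike, and substantial activation through CD177 should also show as Fab B exceeding the nonbinding and no-Fab controls.

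A second concern is that continued degranulation could restore PR3 during the 45-minute recording. Yet 20 µg/ml Fab is roughly 400 nM, a large excess over CD177 at usual cell densities, and no wash is described. Newly exposed complexes therefore meet Fab A as they arrive. Some PR3 will persist, including PR3 bound independently of CD177, but this should leave a residual response without closing the gap. When anti-PR3 arrives, a cell in Fab A offers far fewer targets for antibody binding and Fcγ receptor engagement than a cell in Fab B.

Superoxide output should therefore be clearly lower with Fab A than with Fab B, which should resemble the two controls. The reduction need not be 80%, because the burst need not be proportional to displayed PR3, and its size will vary with each donor's fraction of CD177-positive cells.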